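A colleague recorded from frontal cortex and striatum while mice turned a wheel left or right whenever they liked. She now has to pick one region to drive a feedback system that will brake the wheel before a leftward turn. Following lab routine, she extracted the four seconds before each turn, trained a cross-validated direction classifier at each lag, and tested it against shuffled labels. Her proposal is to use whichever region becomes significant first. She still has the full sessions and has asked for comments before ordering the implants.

The comparison could select the region whose activity merely changes more slowly. Every extracted segment ends in a turn, so all the occasions when the same activity came and went without a turn have been removed. If a leftward turn requires a certain state, that state is always present at the end of a leftward segment, and a slow signal will still resemble it well beforehand. Accuracy then climbs early even if the state cannot forecast the next turn. Shuffling labels misses this because the selected segments really do differ.

I recommend the following before choosing a region.

1. Return to the full sessions and cut windows at regular times throughout every wait, using only past activity. This change matters most, since the brake will have to operate without knowing when a turn is due.

2. Label each window with the next direction, and also with left, right or nothing within several horizons, including the warning the brake needs. Test at natural class frequencies, and do not sort windows by time remaining.

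3. On held-out blocks, measure how much each region reduces log loss relative to a model without neural activity. Score direction and timing separately.

4. Cluster each region's activity into states and estimate the transition matrix at step Δt. Its relaxation time is τ = −Δt/ln|λ|, where λ is the eigenvalue of second-largest magnitude. Select history length by held-out likelihood and check stability across state counts.

5. Simulate each region's dynamics, triggering turns from direction-associated states through an independent random gate matched to the real turn rate. Apply the original classifier. If the same onsets appear, they are no evidence that either region decides earlier.

Choose a region only if it passes step 3 at the required horizon. A slow region may do so, especially when waits are comparable to τ. These steps rest on simple models, remain unvalidated on recordings and need ample data, so replay an untouched session through the proposed trigger first.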